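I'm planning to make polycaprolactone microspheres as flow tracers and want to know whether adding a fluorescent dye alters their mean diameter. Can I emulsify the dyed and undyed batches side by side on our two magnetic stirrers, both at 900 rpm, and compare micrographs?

Each recipe has its own stirrer, so an equipment difference would look like a dye effect. With PEG-PLGA, stirrers at matching rpm can give mean diameters about a third apart. That is known for just one pair of models and may not carry over to polycaprolactone. You can check by making three undyed batches on each, with everything else identical, and seeing whether the gap and batch scatter are both well below the change you care about. Otherwise, make both recipes on one stirrer with the same bar and vessel.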